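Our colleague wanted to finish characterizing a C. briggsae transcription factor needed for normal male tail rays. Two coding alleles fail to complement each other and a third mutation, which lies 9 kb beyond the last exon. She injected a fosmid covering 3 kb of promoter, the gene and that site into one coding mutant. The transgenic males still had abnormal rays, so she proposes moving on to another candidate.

Keep the candidate, and co-inject overlapping fosmids reaching roughly 25–40 kb to each side, at about 10 ng/µL each with a marker. The downstream mutation locates one regulatory site without showing where the others end, so her short upstream flank may omit something essential. Compare at least three lines with single-fosmid and marker-only controls. If the mixture rescues, trim both ends and check that disrupting the gene abolishes rescue. Otherwise, widen the span or add complex genomic carrier DNA. These distances come from one C. elegans locus and are only a starting point.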